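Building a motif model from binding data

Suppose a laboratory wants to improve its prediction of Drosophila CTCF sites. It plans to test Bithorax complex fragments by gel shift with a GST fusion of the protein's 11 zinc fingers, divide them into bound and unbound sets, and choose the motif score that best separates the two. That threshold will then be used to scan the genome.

The unbound set in this design is defined by a truncated protein. Some Bithorax fragments that fail to shift with the CTCF fingers are bound by an identical mass of the full-length fusion. Entering them as nonbinders would train the model to reject real sites, and the scan would spread that error across the genome. Because other fragments shift with either construct, one successful control offers no protection.

Generate the training data in three steps.

1. Purify full-length GST-CTCF from bacteria and assay every fragment, initially with 0.2 μg of protein.
2. Accept a gel when a recognised site shifts and neither GST alone nor an unrelated probe produces a complex.
3. Assign fragments to the two sets from those gels, withholding any whose only negative result came from the fingers.

The resulting model predicts binding under the assay conditions. Most shifting Bithorax sites are also enriched by chromatin immunoprecipitation, but not all, so occupancy must be measured separately. This laboratory should fit its threshold to the full-length results.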